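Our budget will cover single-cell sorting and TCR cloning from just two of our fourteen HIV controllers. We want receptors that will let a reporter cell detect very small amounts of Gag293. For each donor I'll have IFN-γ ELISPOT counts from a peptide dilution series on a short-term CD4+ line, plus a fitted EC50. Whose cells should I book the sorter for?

Book it for the two donors whose lines keep the largest fraction of their response at low peptide doses. EC50 can miss this. Gag293 lines with midpoints near 1.5 µM may be silent at 50 nM or still responding. The likeliest explanation is that weaker, more numerous cells fix the midpoint while a high-avidity minority supplies the low-dose spots.

Make your dilutions span 4 µM to around 10 pM, and go lower if anything is still positive. Run several unstimulated wells per line and make sure backgrounds are comparable. Beside each EC50, write the lowest dose that reaches twice background or more.

Don't pick straight from that column, because it also favours lines that simply make more spots. Remove background, divide each line's counts by its own maximum, and see who still stands out at the dilute end. You'll need to titrate the cloned receptors too, since a line is a mixture.

Sort the two that hold up best after scaling. If scaling leaves nothing between them, choose on EC50.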